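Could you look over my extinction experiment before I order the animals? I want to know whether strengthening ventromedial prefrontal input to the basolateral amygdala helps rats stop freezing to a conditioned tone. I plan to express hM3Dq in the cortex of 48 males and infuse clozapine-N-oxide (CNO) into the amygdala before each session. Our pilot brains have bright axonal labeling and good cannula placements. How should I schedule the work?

First, measure whether CNO raises or lowers transmission at this synapse. Although hM3Dq excites cell bodies, at these terminals it can reduce evoked currents by roughly a third. That expectation rests on limited slice evidence, and laboratories report mixed results, so check before buying the cohort.

1. Prepare rats expressing channelrhodopsin with or without hM3Dq, and allow about six weeks.
2. In amygdala slices lacking prefrontal cell bodies, record excitatory currents near 100 pA at −70 mV in picrotoxin. Give two flashes 50 ms apart every 30 seconds.
3. After five steady minutes, apply 10 μM CNO. Using the last five minutes, calculate 100 × (CNO − baseline)/baseline and run a two-sided test.
4. Divide the second response by the first. A rising ratio with a shrinking first response suggests less release. Both measures should hold steady without hM3Dq.

If transmission increases, run extinction with receptor and drug crossed, and track locomotion. Otherwise, consider optogenetic terminal stimulation, which needs separate validation and may recruit collaterals.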